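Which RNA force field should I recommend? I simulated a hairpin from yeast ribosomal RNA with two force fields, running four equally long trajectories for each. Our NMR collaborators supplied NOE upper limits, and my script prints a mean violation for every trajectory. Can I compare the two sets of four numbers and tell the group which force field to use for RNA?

Best answer: Those numbers cannot support a general recommendation. The spectrometer averages over many molecules, so a loop contact formed in only some trajectories may satisfy its NOE even though the others appear to violate it.

Merge the four trajectories for each force field and compute R = ⟨r^−p⟩^(−1/p) over all frames for every proton pair. Take p = 6 if the windows greatly exceed the tumbling time, or 3 if they are comparable or shorter. Add up the amounts by which R exceeds its limit, then divide by the full restraint count.

Next, sort the violations by size. If the biggest share a nucleotide, ask your collaborators to recheck its assignment, since it could tip the comparison. Rescore both force fields after any justified change, keeping the original scores too. Repeat with each trajectory omitted.

You can then say which ensemble fits this hairpin better. Another RNA might reverse the order, and so might another observable. Broader advice requires many RNAs, several metrics and a mixed-effects model with force field fixed and molecule random.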